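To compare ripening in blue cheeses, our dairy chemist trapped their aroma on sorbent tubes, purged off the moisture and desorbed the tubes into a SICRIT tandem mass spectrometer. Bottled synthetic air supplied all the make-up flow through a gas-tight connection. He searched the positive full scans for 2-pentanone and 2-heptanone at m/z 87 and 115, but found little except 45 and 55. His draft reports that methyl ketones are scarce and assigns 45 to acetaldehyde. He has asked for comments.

Neither conclusion is safe yet, because 45 and 55 are just what the missing ketones could produce. Purging the tubes and using bottled air removed the water that makes this source gentle. The dominant reagent can then be m/z 29, probably N₂H⁺, which still transfers protons even though NO⁺ is present. Subtracting the proton affinity of N₂ (494 kJ/mol) from that of a small ketone (810–840) gives about 320–350 kJ/mol, over twice what H₃O⁺ releases. Hardly any MH⁺ may survive, even with the collision energy off.

Start with an empty tube and scan from about m/z 10. A blank showing 29, 30 and 32 points to dry conditions, whereas 37 and 55 point to water clusters. In the cheese spectra, 55 may instead be C₄H₇⁺ from 2-heptanone.

The most important change is to humidify the make-up gas. Send roughly three quarters of the total inlet flow through a pure-water bubbler and give it eight minutes or more to equilibrate. Rerun standards and fresh tubes at that fixed humidity, quantifying 87 and 115 and watching their hydrates at 105 and 133.

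To explain the original data, go back to dry gas with unchanged source settings and run the standards once the reagent ions are steady. Keep these references apart from the humid ones. They are less sensitive but can separate isomers. Next, fragment MH⁺ formed in humid gas, beginning around 20 V in argon. If the main products match the dry scans and the radical cation at 58 is weak, dissociative protonation is supported.

Finally, pass m/z 29 into CO₂ at zero collision energy. A product at 45 favours N₂H⁺, since HCO⁺ cannot protonate CO₂, although some HCO⁺ could still be present.

This mechanism is inferred from only a few small ketones and acids, so check other aroma classes with their own standards.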